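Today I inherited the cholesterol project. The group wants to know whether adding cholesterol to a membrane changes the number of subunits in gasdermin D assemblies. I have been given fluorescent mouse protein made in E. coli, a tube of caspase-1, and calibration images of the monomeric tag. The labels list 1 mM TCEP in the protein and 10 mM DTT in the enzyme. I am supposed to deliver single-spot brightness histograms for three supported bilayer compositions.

My instinct is to keep TCEP in everything to protect the cysteines. But I will be working at 2 nM, where 1 mM TCEP, DTT or 2-mercaptoethanol can sharply cut the number of bound spots. Uninserted protein rinses off, so I could get three believable histograms from whatever little stayed behind.

I will therefore start with plain neutral HEPES saline, with no need for oxidant. What comes along from the tubes? Each contributes its reductant concentration divided by its dilution factor. At a thousandfold each, that is 1 µM TCEP plus 10 µM DTT. I know of no established safe level, so I will exchange both buffers and titrate anything the enzyme cannot do without.

Are the cysteines even free? This protein can leave E. coli already S-acylated, chiefly at Cys192. I will cap free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, pull down the newly exposed thiols and immunoblot. I need a lane without hydroxylamine and a C192A lane. A band will not identify the fatty acid or prove that reductants strip it off.

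For the membranes, my reference will be phosphatidylcholine with 1 mol% PI(4,5)P2. That anionic lipid must stay constant as cholesterol rises, since binding is poor without it. I will give 2 nM cleaved protein an hour with the liposomes and then make bilayers. If spots overlap, I will dilute the finished incubation, because starting with less protein would shift the sizes.

Counting comes next, as spots per area corrected for dilution. Not every lab sees the same reductant effect, and the evidence comes from simple membranes. Each composition therefore gets an uncleaned-up reducing comparison with 1 mM TCEP added, plus an uncleaved control, before I commit to a buffer. I expect fewer spots in both.

Only then will I fit Gaussians at whole multiples of monomer brightness and correct for dark tags, expecting mainly dimers and trimers on the reference membrane. I will plot density and size separately. Any claim about working pores will need a leakage assay too.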